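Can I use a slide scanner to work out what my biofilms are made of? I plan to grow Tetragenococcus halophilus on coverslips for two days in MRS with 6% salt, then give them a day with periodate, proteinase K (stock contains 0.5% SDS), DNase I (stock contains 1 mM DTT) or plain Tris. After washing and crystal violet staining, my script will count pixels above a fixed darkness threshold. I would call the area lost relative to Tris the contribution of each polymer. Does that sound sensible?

Your script treats purple area as biofilm, and two of your reagents can make the purple spread. In 96-well plates, T. halophilus biofilms of this age and salinity stain darker and more widely after a day with periodate or with proteinase K plus SDS. DNase I with DTT lowers their staining. Coverslips may behave differently, but a scanner sees the same dye as a plate reader. Whether a pixel passes your threshold depends on both what survived washing and how much dye it took up.

I would do it this way.

1. Replace the single Tris group with a complete buffer control for each reagent. Include SDS in the protease control and DTT in the DNase control, at the concentrations their treated partners receive. Otherwise you cannot assign a change to the enzyme.
2. Choose DNase I as the treatment for lowering the signal. The working plate conditions are 48 hours of static growth at 30°C, then 24 hours with 10 µl per well of a 1 mg/ml stock in 0.1 M Tris with 1 mM DTT. That volume is for 96-well plates, so judge your coverslip treatment against its own control.
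3. Process each treated coverslip alongside its partner, with identical washing and staining.
4. Hold the scanner settings and threshold constant, and record background-corrected darkness as well as area.
5. Calculate treated minus matched control. Keep positive values, and don't let the script turn them into "zero contribution".
6. If area or darkness rises, say exactly that. It demonstrates neither colonisation of more glass nor absence of the polymer you attacked. A rise over the identical enzyme-free buffer does tell you that the protease itself increases staining.
7. If the signal falls, call it reduced staining, because in a growing film slower accumulation can look like removal.

Rename your output "change in stained area", and base your claims about contributing polymers on decreases against matched buffers.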